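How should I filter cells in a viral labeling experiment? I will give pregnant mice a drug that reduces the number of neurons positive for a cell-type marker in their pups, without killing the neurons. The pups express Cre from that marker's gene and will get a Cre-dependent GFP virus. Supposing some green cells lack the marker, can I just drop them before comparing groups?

Green, marker-negative cells can arise when neurons contain Cre without detectable marker. Prenatal valproate or poly(I:C) produces extra such neurons in neonatal prefrontal cortex with parvalbumin and cholecystokinin drivers. If your system does likewise, that filter would delete the affected cells.

Stain about three pups per group at injection age for Cre, alongside marker protein and separately marker RNA. If Cre falls, try injecting sooner. If totals hold while more cells lack the marker, pilot the virus, measure leak in Cre-negative pups, and keep those cells, attributing only their excess over controls to the drug.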